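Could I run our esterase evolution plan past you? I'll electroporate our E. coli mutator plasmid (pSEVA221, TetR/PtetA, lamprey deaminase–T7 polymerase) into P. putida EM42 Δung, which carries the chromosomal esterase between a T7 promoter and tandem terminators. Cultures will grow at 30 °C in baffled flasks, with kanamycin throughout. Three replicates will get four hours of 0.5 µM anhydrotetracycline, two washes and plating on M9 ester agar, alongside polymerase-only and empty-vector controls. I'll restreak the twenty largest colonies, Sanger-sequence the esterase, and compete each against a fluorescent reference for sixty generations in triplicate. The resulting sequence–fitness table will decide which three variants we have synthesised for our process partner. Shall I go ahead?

The table is useful only if each sequence still describes the cells whose fitness you measure. The mutagenesis itself looks reasonable: deleting ung preserves deaminated bases, and the terminators should limit downstream damage. Two washes and restreaking should also make inducer carryover negligible by the competitions.

However, removing inducer does not remove the mutator, which kanamycin keeps in every isolate. TetR/PtetA may leak in P. putida, though results differ between labs and constructs, and any fusion protein produced will target the esterase in a host with impaired uracil repair. Over sixty generations, new alleles could arise and spread after you have recorded the Sanger sequence. Your polymerase-only and empty-vector controls would look fine because neither carries the deaminase.

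As described, the esterase also depends on that same fusion for transcription. Selecting large colonies on ester without inducer could therefore favour leakier repression or higher plasmid copy number, raising both expression and mutation rate. An ordinary enzyme could then win reproducibly, and its advantage would disappear when your partner received only the coding sequence. Simply curing the plasmid would stop targeted mutagenesis, but would also remove the polymerase needed to express the esterase.

I would keep the mutagenesis and colony selection, with one change before the competitions: rebuild each distinct sequenced allele, alongside wild type, at the same locus in fresh cells carrying your polymerase-only plasmid. Compete those under identical expression conditions and choose the three variants from that table. I am unsure how much your promoter leaks, but fairly confident that ranking the original isolates risks crediting fitness to the wrong sequences.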